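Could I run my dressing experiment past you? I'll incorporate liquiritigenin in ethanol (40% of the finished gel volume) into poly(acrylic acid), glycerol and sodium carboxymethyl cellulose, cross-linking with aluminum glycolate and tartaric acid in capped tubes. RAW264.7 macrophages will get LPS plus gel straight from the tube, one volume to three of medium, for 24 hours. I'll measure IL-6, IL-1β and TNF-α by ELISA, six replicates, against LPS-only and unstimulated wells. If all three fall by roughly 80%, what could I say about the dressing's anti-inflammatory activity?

I'll start with what the LPS assay normally receives: a small amount of dissolved compound, with solvent at perhaps 0.1–0.5%. Reading lower cytokines as reduced inflammation relies on that addition leaving the medium essentially unchanged and the cells alive. This gel is 40% ethanol, cured in capped tubes and used directly, so the solvent has had no chance to leave. One volume in four gives about 10% ethanol, or roughly 1.7 M.

Could the cells see much less than that? Ethanol diffuses out of a hydrogel within minutes to hours, and evaporation from a lidded plate is too slow to rescue them. Around 1% can already dampen LPS responses, and several percent for a day is cytotoxic. I'd need the exposure to be at least twentyfold lower to feel comfortable, so I expect extensive death. The LPS-only and unstimulated wells share none of that exposure.

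I also wonder about the matrix, since this much poly(acrylic acid) and tartaric acid could acidify the medium, and the charged polymer could retain cytokines. Those effects depend on neutralization and swelling, and are probably secondary to the ethanol, but they could also lower the readings.

So I couldn't claim anti-inflammatory activity from an 80% fall in all three cytokines. The likeliest explanation is ethanol toxicity, and I'd expect a gel without liquiritigenin to do much the same. I'd dry off the ethanol, confirm that the final concentration in culture is around 0.1% or less, and test dilutions of a pH-checked extract against an identically processed drug-free gel and free liquiritigenin. I'd measure viable cell numbers alongside the ELISAs and check recovery of spiked cytokines. Suppression beyond the blank gel, with viability preserved, would then support an anti-inflammatory effect of the loaded dressing.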